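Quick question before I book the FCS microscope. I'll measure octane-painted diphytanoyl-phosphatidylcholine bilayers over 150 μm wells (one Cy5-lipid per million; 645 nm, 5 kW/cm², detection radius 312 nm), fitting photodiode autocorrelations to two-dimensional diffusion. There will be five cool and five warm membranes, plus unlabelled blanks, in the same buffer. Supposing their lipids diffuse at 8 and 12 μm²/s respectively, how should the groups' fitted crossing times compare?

Taking 312 nm as the 1/e² radius, the crossing time is w²/4D. With w² = 0.097 μm², that gives 3.0 ms at 8 μm²/s and 2.0 ms at 12 μm²/s.

Would Cy5 survive the crossing? At 5 kW/cm² it is excited roughly ten million times per second, or 20,000–30,000 times per transit. Assuming a rough bleaching probability of a few to ten per million excitations, something like 5–25% could bleach on the way through. That would shorten both times, the cool one proportionally more because those dyes linger longer. However, adding a similar loss rate to both groups can't reverse their order, and even the upper estimate only brings the ratio from 1.5 to about 1.4. For absolute diffusion constants you would want to lower the power until the times stop rising, but the comparison survives.

The cool membranes should therefore have crossing times roughly 1.5 times as long as the warm ones, nominally 3.0 versus 2.0 ms, with both possibly reading somewhat short.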